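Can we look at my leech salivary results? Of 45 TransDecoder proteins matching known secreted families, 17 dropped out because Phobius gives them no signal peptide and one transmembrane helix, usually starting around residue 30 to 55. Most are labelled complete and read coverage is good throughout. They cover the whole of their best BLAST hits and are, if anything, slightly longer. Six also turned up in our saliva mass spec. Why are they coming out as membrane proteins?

Most likely TransDecoder started at an upstream in-frame methionine, or at the transcript's edge in any 5′-partial ORFs. The extra residues push the real signal peptide inward, so Phobius calls it a transmembrane helix. "Complete" only means the ORF has a start and a stop.

1. Look for the closest methionine before each helix, ideally where the BLAST homologues begin.
2. Trim to it and rerun Phobius and SignalP. A clear signal peptide with a cleavage site supports restoring that protein, with the changed start recorded. Trimmed membrane anchors can also pass, so check that the removed segment isn't conserved.
3. Search your saliva data semi-tryptically for the predicted mature N-termini, starting with those six. Peptides from the removed segment argue against trimming.

Any without a suitable methionine or cleavage site could be real type II membrane proteins, which can be shed into saliva. Check those with DeepTMHMM and against their homologues' topology.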